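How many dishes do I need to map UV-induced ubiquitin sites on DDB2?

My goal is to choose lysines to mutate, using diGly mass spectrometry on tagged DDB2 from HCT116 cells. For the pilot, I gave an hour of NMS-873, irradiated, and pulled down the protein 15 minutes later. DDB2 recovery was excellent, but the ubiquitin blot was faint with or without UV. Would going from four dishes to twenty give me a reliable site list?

Before scaling up, repeat the pilot without NMS-873. Inhibiting p97 ahead of irradiation can strongly suppress the induced modification, probably because ubiquitin gets trapped in conjugates before DDB2 needs it. Twenty dishes might just buy you more unmodified protein and a list missing the sites you care about. Swapping in MG132 can do the same thing.

This hasn't held in everyone's hands, so compare vehicle and pretreatment yourself, each with and without 30 J/m² UV-C. Lyse under denaturing conditions at 15 minutes and include a nuclease digestion. Score ubiquitin over recovered DDB2, setting unirradiated vehicle to one. If the drug also reduces XPC ubiquitylation and free ubiquitin, that points to a general shortage.

Take the condition with the best induction, find its peak with a brief time course, and use that yield to decide the number of dishes. Send an unirradiated sample for mass spectrometry too. Once you have mutants, test them in knockout cells beside wild-type rescue, and verify that they still form the ligase and support XPC modification.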